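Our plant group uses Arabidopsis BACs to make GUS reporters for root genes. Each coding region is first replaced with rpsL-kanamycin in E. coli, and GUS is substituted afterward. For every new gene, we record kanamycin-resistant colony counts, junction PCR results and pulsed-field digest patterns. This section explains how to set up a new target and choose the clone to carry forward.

These readings come only from BACs that survive bacterial growth, so they reflect stability as well as recombination. Cassette direction can affect that stability despite its independent promoter and eventual removal.

1. Make both orientations in parallel, because either might fail. Human transthyretin requires the cassette to oppose the gene, but that lone example sets no rule for plants.
2. Match junction primers to each orientation, or correct clones will look negative.
3. Retransform, regrow and choose a streptomycin-sensitive clone with the expected digest, since it must stay intact until GUS replaces the cassette.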